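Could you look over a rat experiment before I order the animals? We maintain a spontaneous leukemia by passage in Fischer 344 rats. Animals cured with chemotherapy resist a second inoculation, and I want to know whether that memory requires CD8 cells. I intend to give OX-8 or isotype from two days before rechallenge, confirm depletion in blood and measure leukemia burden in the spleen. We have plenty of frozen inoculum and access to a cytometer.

Thaw a vial first and find out whether the leukemia binds OX-8. If it does, your antibody could attack the inoculum along with the memory cells. The rats might stay healthy, and you would wrongly conclude that CD8 cells were unnecessary.

1. Stain with OX-8 itself, using Fc block, a viability dye, a matched isotype and normal splenocytes. Include leukemia harvested from untreated rats, carefully separating it from host lymphocytes in your gates.

2. If both samples are negative, go ahead, giving OX-8 or isotype to both cured and naive rats.

3. If either is positive, switch to cell transfer. Before challenge, give naive recipients negatively selected T cells from cured donors, the same preparation without CD8 cells, or T cells from control donors. Cured versus control cells tests sufficiency, and omitting the subset tests necessity. First establish that the complete preparation transfers protection in your model.

Do not simply move the injections earlier, since OX-8 may still be circulating when the leukemia goes in.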